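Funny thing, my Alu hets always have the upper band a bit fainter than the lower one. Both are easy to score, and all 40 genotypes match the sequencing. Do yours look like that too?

Yes, that's the usual look for Alu heterozygotes, and nothing is wrong. The insertion allele is about 300 bp longer and carries a poly(A) tract, so it amplifies a little less efficiently than the empty allele when the two compete in one tube. With both bands easy to score and all 40 genotypes matching the sequencing, I'd leave the protocol alone.

The one time it matters is with degraded or very dilute DNA, when the upper band can drop out and a heterozygote can pass for a homozygote without the insertion. Keep a known heterozygote on each run, and if a poor sample gives only a weak lower band, repeat it with more template or check it with an Alu junction primer.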